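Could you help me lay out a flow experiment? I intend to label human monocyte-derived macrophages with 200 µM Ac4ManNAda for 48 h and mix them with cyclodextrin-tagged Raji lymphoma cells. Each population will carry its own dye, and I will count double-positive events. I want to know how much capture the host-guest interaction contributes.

Most people would first compare labeled with unlabeled macrophages. But at 400 µM for 48 h, labeling alone activates RAW 264.7 cells, confounding that comparison. Whether human cells respond at your dose is an open question.

For each donor, compare labeled and solvent-treated cells for CD11b, CD86 and capture of unmodified Raji cells. If nothing rises, confounding is probably small. Either way, give one labeled batch unmodified, tagged and amantadine-preblocked tagged targets, 1:1 for 4 h. Report blockable capture above the unmodified-target baseline as your conservative estimate of recognition.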